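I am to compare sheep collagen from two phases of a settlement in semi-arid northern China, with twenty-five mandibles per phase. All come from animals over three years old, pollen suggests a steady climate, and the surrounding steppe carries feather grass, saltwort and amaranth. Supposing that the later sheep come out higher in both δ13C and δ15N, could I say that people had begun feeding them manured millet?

Most people would worry about suckling raising δ15N, but these animals are long past weaning.

What bothers me is that I would be reading one number as evidence of management while the groups differ in another respect. Whenever a second trait feeds a score, the group with more of it gets undeserved credit. I remember this from learning tasks, where picking the poorer option counts as exploration. Once the rewards swap, that option is the old favourite, so people with stubborn habits look adventurous.

My second trait is C4 intake. Saltwort and amaranth are C4 plants, and if they are naturally rich in nitrogen-15, eating more would lift both values. I could announce manuring where only the grazing had changed.

It does happen in this region: wild C4 herbs can average about 2.3‰ above C3 herbs beside them. Other labs' results are mixed, so I will collect both from the same unmanured plots. Then I will estimate each phase's C4 fraction from δ13C and subtract the offset times the difference. A rise from 20% to 60% would explain about 0.9‰. Until the plants are measured, I will try 1–5‰, plus zero and negative offsets. If the remainder cannot be told from zero, I will write that wild forage suffices, though crop fodder is not excluded.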